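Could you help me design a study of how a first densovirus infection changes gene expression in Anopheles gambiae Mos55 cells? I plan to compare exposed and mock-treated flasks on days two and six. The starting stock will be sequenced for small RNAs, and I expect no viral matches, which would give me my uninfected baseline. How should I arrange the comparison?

Establish that baseline first. A Mos55 stock can be densovirus-positive by RT-PCR without yielding detectable viral small RNAs, so your mock flasks could already be infected.

Make random-primed cDNA from DNase-treated RNA and amplify two viral regions and a host gene. Include a known positive, a no-template reaction and a reaction without reverse transcriptase. If both viral products appear with working controls, treat the stock as infected and find another. Once a stock tests negative with working controls, split it into paired exposed and mock flasks for each day.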